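A drop of concentrated phage leaves a cloudy patch on a bacterial lawn, yet dilutions give no plaques. The bacterium may still be a host, because plaques require repeated spread through agar as well as reproduction.

In heparin analysis, cleavage by an enzyme signals that an end sugar lacks a certain sulfate. Many fragments lacking it resist anyway, some probably because the neighbouring sugar is unsuitable. Each test carries a hidden second condition.

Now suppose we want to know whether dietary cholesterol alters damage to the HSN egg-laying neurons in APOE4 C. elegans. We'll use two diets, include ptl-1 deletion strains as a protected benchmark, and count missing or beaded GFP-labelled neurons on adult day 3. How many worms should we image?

Notice that our count also has a second condition, and cases failing it stay invisible however many we sample. Like the phage that must spread, the injured neuron must fall apart. By day 3 that happens inconsistently, for unknown reasons, so a harmful diet could look harmless.

Size the experiment around proximal axon path. Kinked, hooked or lengthened axons resemble guidance defects, but increase during adulthood and track both dysfunction and its rescue by ptl-1 deletion. Soma size is confounded by the deletion itself. Start with 80–100 animals per group, sterilised with FUdR from mid-to-late L4, although subtle dietary effects may need more. Count classical signs separately, confirm losses without relying on GFP, and on each diet validate both scores against internal hatching in unsterilised siblings.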